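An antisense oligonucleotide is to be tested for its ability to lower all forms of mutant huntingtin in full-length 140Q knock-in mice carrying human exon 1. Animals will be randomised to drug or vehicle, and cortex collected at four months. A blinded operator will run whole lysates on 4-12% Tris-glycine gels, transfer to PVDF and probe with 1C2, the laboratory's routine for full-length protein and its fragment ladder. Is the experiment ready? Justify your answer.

Model answer: The claim covers every form of a protein, while the assay is established for only some. Forms that share a sequence can differ in how well they stay on a membrane or bind an antibody. Strong signals from the visible forms then make an incomplete picture look complete.

Here the full-length band and larger fragments provide the reassurance, while the exon 1-sized species may go unseen. Incomplete splicing can produce it from a separate, short transcript, which an oligonucleotide might spare. The group could therefore announce that all forms had fallen while this one persisted.

The detection step needs revising first. At endogenous levels, 1C2 can miss exon 1-sized huntingtin despite its polyglutamine tract, and PVDF can lose it while longer forms remain visible. The group should use nitrocellulose and mEM48, which reveals both soluble fragment and aggregates. The antibody should be titrated from 1:50, and the stacking region transferred because aggregates remain there.

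These findings have not been uniform across laboratories, so the revised blot should be checked on untreated knock-in cortex before dosing. A repeat-matched exon 1 transgenic lysate on the same gel should mark the fragment near 50 kDa, a position that can shift to about 100 kDa on Tris-acetate. Dosing can begin once that band is measurable in knock-ins and absent from wild type, which excludes IgG heavy chain.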